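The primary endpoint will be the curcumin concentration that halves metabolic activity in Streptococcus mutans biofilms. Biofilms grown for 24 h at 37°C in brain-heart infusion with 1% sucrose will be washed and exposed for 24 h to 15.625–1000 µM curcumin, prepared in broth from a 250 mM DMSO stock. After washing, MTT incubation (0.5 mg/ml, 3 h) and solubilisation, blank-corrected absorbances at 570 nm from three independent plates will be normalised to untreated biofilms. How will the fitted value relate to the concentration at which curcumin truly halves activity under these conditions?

Following your stock into the wells, the top dose carries 0.4% DMSO, and each dilution carries less. Appreciably suppressing an established S. mutans biofilm would generally take several percent, so the solvent is unlikely to shift your curve, even with untreated biofilms as the reference.

Once in broth, some curcumin will bind proteins and matrix, some will degrade, and some will precipitate at the higher doses. Acid produced by the biofilm should slow the degradation. The freely dissolved concentration may be well below what you added, but these losses are part of the exposure you have defined and do not distort the measurement of its effect.

Some curcumin will also survive washing and dissolve alongside the formazan. It absorbs mainly near 425 nm and contributes very little at 570 nm in DMSO or acidified alcohol. It would matter with an alkaline solubiliser, which turns it red. Any direct MTT reduction by this residue should be small beside that of a dense, half-active biofilm.

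Provided your doses bracket 50% of the untreated signal, the fitted value should be a reasonable estimate of the added concentration that halves metabolic activity under these conditions. Report it as a nominal concentration for a 24-hour exposure.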